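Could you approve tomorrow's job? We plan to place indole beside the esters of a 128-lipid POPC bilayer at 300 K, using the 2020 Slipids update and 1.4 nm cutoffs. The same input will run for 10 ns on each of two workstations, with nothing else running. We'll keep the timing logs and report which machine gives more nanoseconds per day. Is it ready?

Competing jobs are the usual threat to a timing test, but your machines will be otherwise idle.

What catches my eye is a solute sitting just beside the part of a model that was refitted. Improving one region can distort the next, which matters whenever the answer is read from that neighbouring structure. In POPC, the update improves headgroup and glycerol order but, probably as a side effect, worsens sn-1 order and brings both esters to one depth. For a study of indole's position, that would favour the original parameters.

You, however, are keeping only the timings. The esters may well overlap, but both workstations will be calculating the same forces on the same number of atoms, so the overlap can't decide which is faster. Run the input as it stands.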